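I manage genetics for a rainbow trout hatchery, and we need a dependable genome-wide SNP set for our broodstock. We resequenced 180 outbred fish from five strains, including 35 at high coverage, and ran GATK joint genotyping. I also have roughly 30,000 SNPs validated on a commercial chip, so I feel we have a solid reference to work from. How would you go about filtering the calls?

What catches my eye is that your markers were validated on a chip, in a fish whose genome retains extensive duplication. Some perfectly real SNPs will lie where your reads cannot be placed confidently. Screen the markers against your own calls before using them for variant quality score recalibration (VQSR).

Without screening, the model treats badly mapped sites as trustworthy. The 99.9% tranche then compounds the damage, because it may reject only about thirty of your markers. Even a few percent of poor ones would pull the threshold down and admit many doubtful SNPs.

Start by subsetting the raw joint calls to chip positions, preserving the annotations. Exclude a marker if QD is below 2, FS above 60, MQ below 40 or SOR above 3. Inspect the histograms to see that those boundaries make sense, and record how many markers are left.

Enter that reduced set in VariantRecalibrator with training and truth both set to true. Use a prior of 13, which follows from Q = −10 log10(1 − p) with p = 0.95. Your input stays the raw callset. Begin with DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff, and apply the result at 99.9% sensitivity.

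Evidence for the gain is narrow and may not carry over to trout. To judge it, also filter once with fixed thresholds and once with VQSR on the unscreened chip list, then remove SNPs found in all three outputs. Use your 35 deep fish for an approximate benchmark, keeping hard-filtered, fully called SNPs with a minor allele count of two or more. Skip the 20% heterozygosity cap meant for inbreds. A good remainder should recover the benchmark's principal component groups and approach its linkage disequilibrium decay. If groups merge or decay is faster, try stricter tranches. Should your strains prove extremely divergent, fixed thresholds may serve about as well.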